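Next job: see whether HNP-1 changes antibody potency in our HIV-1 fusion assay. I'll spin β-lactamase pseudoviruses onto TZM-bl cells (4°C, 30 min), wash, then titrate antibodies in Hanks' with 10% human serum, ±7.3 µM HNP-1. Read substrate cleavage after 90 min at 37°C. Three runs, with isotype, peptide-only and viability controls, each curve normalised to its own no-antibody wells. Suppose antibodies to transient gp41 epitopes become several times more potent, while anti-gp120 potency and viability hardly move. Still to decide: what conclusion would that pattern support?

Let's follow a virion. During the cold spin it attaches to a cell but cannot fuse, and its transient gp41 epitopes remain largely hidden. It is still in that state after the wash, when antibody and HNP-1 arrive. On warming, Env engages CD4 and coreceptor, exposes gp41 for a limited time, then folds into the six-helix bundle. Antibodies to the intermediate must bind within that window, so lengthening it would help them much more than antibodies whose gp120 sites were already available.

Could our virion simply be meeting two independent inhibitors, or a damaged cell? Normalising each curve to its own baseline removes independent inhibition, provided the peptide-only wells retain a useful signal. The cell experiences a brief chill and then 90 minutes in salts, glucose and serum, which tempers defensin's membrane activity. With viability and anti-gp120 potency steady, neither injury nor a general reporter effect plausibly explains a selective, severalfold shift.

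We might also wonder whether TZM-bl cells, with their abundant receptors, take the virion in by a different route from a T cell. Uptake matters because it ends access to antibody in the medium. However, both arms use the same cells, and Env passes through the same intermediates wherever it fuses. To create the whole pattern, HNP-1 would have to alter a route peculiar to this line in a way that selectively helps gp41 antibodies. Nothing here points to that, although the size of the shift could differ in primary cells.

We would conclude that HNP-1 selectively sensitises HIV-1 fusion to antibodies against transient gp41 epitopes under these serum-containing conditions. The likeliest explanation is longer or greater exposure of gp41 intermediates, probably through slowed refolding. A time-of-addition experiment would test that kinetic explanation, while the sensitisation itself is supported by the planned assay.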